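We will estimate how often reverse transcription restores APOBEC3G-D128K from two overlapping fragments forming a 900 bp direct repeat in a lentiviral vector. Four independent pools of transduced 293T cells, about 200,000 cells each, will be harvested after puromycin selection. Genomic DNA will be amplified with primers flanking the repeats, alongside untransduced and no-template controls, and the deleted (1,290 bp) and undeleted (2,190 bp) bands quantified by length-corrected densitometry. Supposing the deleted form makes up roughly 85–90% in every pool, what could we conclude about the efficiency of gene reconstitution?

Reverse transcriptase deletes a direct repeat by switching templates between its copies, and 900 bp of homology offers ample opportunity. A large deleted fraction is therefore mechanistically expected. The question is how much of it the measurement could have created.

PCR can itself delete a repeat when an unfinished strand anneals to the wrong copy in a later cycle. Untransduced and no-template controls would not reveal this. However, turning a true deletion frequency of 50% into 85–90% by this route alone would require converting 70–80% of the remaining long molecules. With adequate extension time and moderate cycling, a 2.2 kb product is usually completed, and mispairing matters mostly in late cycles. A minor contribution is plausible, but a dominant one is unlikely.

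The shorter product may also amplify more efficiently, which length correction does not address, since it only converts band mass into molar amounts. A twofold cumulative advantage would mean that the observed 85–90% represented roughly 74–82%. Making an equal mixture look this skewed would take a sixfold to ninefold advantage, which is more than expected for these modest lengths in a well-optimised reaction. Amplifying the undeleted plasmid and a known mixture of both forms at genomic copy numbers would size both effects.

The reasonable conclusion is that reconstitution is efficient and reproducible, with most proviruses in the selected pools carrying the restored gene after one round of reverse transcription. The figure of 85–90% is an approximate frequency per provirus and may be somewhat high. It describes restored gene structure, so intact sequence and active protein would need their own confirmation.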